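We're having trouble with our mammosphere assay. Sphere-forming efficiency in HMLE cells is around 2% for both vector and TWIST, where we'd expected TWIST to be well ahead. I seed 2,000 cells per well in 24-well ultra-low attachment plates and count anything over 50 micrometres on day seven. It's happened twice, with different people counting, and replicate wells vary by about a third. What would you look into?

I'd first check that TWIST has actually induced EMT in these cells. They should be spindly, with less E-cadherin, more vimentin and a shift towards CD44-high, CD24-low. Blot for TWIST too. If that shift is missing, rederive the line and allow two to three weeks before seeding. If it's TWIST-ER, allow about twelve days in fresh 4-hydroxytamoxifen, typically 20 nM.

Run the vector cells through the same checks, because 2% is on the high side for control HMLEs. They contain a mesenchymal subpopulation that can expand with passage and close the gap. If it has, thaw earlier cells or start both lines from sorted CD44-low, CD24-high cells.

If the lines look properly different, suspect aggregation. Epithelial controls stick together readily, and a 50 µm clump needs little growth to be counted. Look the morning after seeding, when anything sizeable must be an aggregate. Next time, strain through 40 µm mesh, seed 500 to 1,000 cells in medium with about 1% methylcellulose, and move the plates as little as possible. Recounting existing images at 75 or 100 µm may already reveal a difference.

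Your scatter wouldn't hide a severalfold effect, so extra replicates are unlikely to help. If it stays ambiguous, seed single cells in 96-well ultra-low attachment plates to remove aggregation altogether.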